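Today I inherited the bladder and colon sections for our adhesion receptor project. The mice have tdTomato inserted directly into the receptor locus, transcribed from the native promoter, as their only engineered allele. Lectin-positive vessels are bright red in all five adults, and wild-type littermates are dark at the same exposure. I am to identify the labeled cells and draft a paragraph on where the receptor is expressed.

Red vessels in these organs would give me pause in a Flp cross with Ai65F, because that reporter has its own promoter and can label visceral vessels without any driver. In our mice, however, tdTomato is transcribed from the receptor's promoter, and there is no separate stop-cassette reporter to leak. The wild-type sections already account for autofluorescence, so I can read the signal in the ordinary way. I will co-stain for CD31 and a mural cell marker, score the overlap, and report expression in whichever vascular cells carry the label.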